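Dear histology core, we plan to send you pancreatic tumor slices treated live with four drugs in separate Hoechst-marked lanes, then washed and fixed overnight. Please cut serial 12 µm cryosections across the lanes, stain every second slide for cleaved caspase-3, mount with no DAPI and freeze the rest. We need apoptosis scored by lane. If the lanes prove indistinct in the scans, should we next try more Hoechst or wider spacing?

Dear colleagues, both changes assume that the final scan shows where the marker was during treatment. A marker that persists and can be carried elsewhere also reports everywhere it has been taken since. Citrus growers face this when an apparently resistant shoot on an infected rootstock has PCR-positive stems, probably because bacteria are carried up from below and are detected even when dead.

Your lanes would be the rootstock, and the tissue between them the shoot. Dye imported there would suggest that the drugs had mixed, and you might redesign a device that works. Hoechst can keep its pattern through fixation and cryosectioning, yet spread to all nuclei when we wet the slides, even with DAPI omitted. Residual dye is the likely source, so adding more may not help.

We would turn to the frozen slides first, warming them in a sealed box with desiccant, air-drying them in the dark and scanning without buffer, mountant or coverslip. If wetting was responsible, they should show bands at your device's spacing. We would align each stained neighbor by edges and holes and transfer the lane centers. Better still, let us scan every section dry before staining it, so that each has its own map.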